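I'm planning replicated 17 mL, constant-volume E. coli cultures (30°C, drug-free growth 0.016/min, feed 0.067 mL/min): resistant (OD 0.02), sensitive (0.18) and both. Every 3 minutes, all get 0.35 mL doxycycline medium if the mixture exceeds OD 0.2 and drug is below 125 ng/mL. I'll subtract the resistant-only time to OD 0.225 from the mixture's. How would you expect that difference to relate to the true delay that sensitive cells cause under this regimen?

I'll start with what a dose does besides delivering doxycycline: it adds fresh medium and displaces about 2% of the culture. The feed removes cells at roughly 0.004/min, and uninterrupted dosing adds 0.007/min. Together that is 0.011/min against drug-free growth of 0.016/min, so flow alone cannot hold the mixture down, although it helps considerably once the drug slows growth.

Would that inflate the difference? It would if only the mixture were pumped, but every vessel gets the same pulses at the same times. Washout, fresh nutrients and any slight cooling are therefore matched, and drug losses to light or tubing should be similar. The resistant cells experience the same regimen with and without competitors.

Then I wonder about the optical reading, which counts sensitive cells too. Could they carry the mixture past 0.225 before the drug acts? With dosing under way, net growth is at most about 0.005/min, so rising from 0.2 takes over 20 minutes even without inhibition. That allows seven or so doses, making an early crossing unlikely with an effective stock. Any sensitive cells remaining at the eventual crossing properly count towards a limit on total density.

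I would expect the difference to be positive and a fair estimate of the true delay in reaching OD 0.225 that sensitive cells cause under this regimen. It needs no correction for washout, because dilution is part of the treatment that both cultures share.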